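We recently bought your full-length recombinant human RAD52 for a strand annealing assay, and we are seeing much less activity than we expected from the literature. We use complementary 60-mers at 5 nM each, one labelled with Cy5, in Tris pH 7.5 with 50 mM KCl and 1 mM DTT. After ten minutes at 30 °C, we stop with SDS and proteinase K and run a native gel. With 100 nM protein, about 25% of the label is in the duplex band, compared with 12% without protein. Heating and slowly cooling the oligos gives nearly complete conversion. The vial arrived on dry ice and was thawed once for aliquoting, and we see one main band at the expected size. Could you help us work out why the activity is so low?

We're sorry for the trouble. Your handling sounds fine, and we would first suspect the protein to DNA ratio, since both too little and too much RAD52 reduce annealing.

- Titrate 10 to 400 nM monomer, sampling at 1, 3 and 10 minutes. Preincubate RAD52 with one strand, then start with the complement.
- Dilute just before use in low-binding tubes with 0.1 mg/mL BSA to limit losses.
- Keep total salt near 50 mM, including storage buffer, and match it in the control.
- Add a 50-fold excess of the unlabelled version of your Cy5 strand when stopping, so annealing afterwards cannot inflate the background.

If activity stays low, try a gel shift with the Cy5 strand alone. Poor binding would implicate the protein, so please send us both gels and the lot number to discuss a replacement. Closed RAD52 rings may anneal less well than open ones, though this isn't settled, so also ask us about checking the lot's ring forms by cation exchange and electron microscopy.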